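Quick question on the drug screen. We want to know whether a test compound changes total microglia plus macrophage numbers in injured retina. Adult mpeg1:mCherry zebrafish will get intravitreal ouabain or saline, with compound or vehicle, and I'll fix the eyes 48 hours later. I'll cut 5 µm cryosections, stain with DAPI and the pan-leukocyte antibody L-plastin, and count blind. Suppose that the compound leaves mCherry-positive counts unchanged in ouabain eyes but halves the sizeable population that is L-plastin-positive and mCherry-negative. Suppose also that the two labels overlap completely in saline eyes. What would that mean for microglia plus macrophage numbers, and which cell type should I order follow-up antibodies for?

Your reading depends on whether an mCherry-negative leukocyte can still be a macrophage. L-plastin labels leukocytes broadly, so it is tempting to subtract the mCherry cells and call the remainder neutrophils. The complete overlap in saline eyes seems to support that, but it only shows that the reporter captures resident cells in a quiet retina. It says nothing about cells that arrive after injury.

By 48 hours, ouabain will have killed many neurons, and you should expect recruitment from outside the retina. Newly arrived monocytes may express mpeg1 weakly, and mCherry needs time to accumulate and mature. Activated residents could also turn the transgene down. Either would put real microglia or macrophages in your negative population, where a drug effect would escape the mCherry count.

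Neutrophils are possible, but they usually peak early after sterile injury and then recede, whereas clearing this much debris is mainly macrophage work. Lymphocytes seem less likely to dominate so soon. Thin sections and fixation can cost you signal, but should do so in saline eyes too, and would not readily produce a halving with compound. Blind counting deals with observer bias.

Could the compound simply switch the reporter on in negative cells? Then your positive count should rise, and it doesn't. Total leukocytes have therefore fallen, and the total you care about is unchanged only if essentially all the missing cells belong to other lineages.

I would read this as a probable fall in microglia plus macrophages, through fewer reporter-negative recruited macrophages. I am only moderately confident, because these two labels cannot establish their identity. Order antibodies for macrophages, using a zebrafish-validated marker independent of mpeg1, such as Mfap4, and co-stain spare sections with L-plastin before you report a total.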